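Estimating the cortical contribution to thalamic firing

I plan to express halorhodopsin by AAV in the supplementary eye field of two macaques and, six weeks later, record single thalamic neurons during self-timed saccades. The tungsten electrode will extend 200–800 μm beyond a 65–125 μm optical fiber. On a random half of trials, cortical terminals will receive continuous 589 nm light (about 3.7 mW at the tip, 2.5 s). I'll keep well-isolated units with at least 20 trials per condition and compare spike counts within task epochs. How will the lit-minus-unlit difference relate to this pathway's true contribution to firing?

Randomising trials balances drift and behavioural state, but every lit trial delivers both terminal inhibition and heat. Through this fiber, 3.7 mW gives roughly 300–1,100 mW/mm² at the tip. Blood absorbs 589 nm light, and 2.5 seconds is long enough for heat to spread hundreds of micrometres to the recorded cell. I would roughly estimate warming of a few tenths of a degree, approaching one degree near the tip. That can shift firing modestly in either direction.

Such a shift matters because the opsin effect may also be modest. Only some cortical axons will express halorhodopsin, only some of their terminals will be adequately lit, and release will be incompletely suppressed. Repeat the same illumination in thalamus without opsin-expressing terminals, and compare effects by task epoch.

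The difference will therefore combine partial loss of cortical input with any direct effect of light. Without that control, it could overstate or understate the pathway's contribution in a given neuron, and cannot be treated even as a lower bound.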